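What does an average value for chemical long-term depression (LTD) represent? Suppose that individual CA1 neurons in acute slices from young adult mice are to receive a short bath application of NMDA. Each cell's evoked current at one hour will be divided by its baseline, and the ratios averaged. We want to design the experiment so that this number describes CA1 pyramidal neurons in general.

Begin with how a cell enters the average. Of N neurons treated, only the n that recover supply a ratio, so the measured mean describes a fraction n/N of the sample. It safely represents the rest only if that fraction is near one or recovery is unrelated to plasticity.

Plain washout guarantees neither. Hands-on experience shows that even 20 µM NMDA for 3 minutes leaves some neurons irreversibly depolarized. Replacing them increases n but applies the same selection again.

We therefore want to limit the insult while preserving induction. Blocking NMDA receptors throughout the pulse prevents LTD, whereas blocking them afterward does not. This fixes the order: NMDA first, then immediately 100 µM APV for 5 minutes. To support cell health, the artificial cerebrospinal fluid contains 1.3 mM MgCl₂ and 1 mM sodium ascorbate throughout.

Lingering receptor activity is only a candidate cause, and whether this recipe raises n/N over washout remains untested. So use it with time-matched APV-only controls, and report n/N for each group. If losses persist, shorten or weaken the pulse and confirm that LTD survives.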